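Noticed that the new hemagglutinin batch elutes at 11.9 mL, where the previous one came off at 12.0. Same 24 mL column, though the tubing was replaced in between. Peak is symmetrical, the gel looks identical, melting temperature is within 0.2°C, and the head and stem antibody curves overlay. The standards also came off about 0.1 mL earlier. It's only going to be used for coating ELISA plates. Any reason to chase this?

No, go ahead and use it. The standards moved by the same 0.1 mL in the same direction, which is just what you'd expect if the new tubing holds slightly less volume. Relative to them, your hemagglutinin hasn't moved, and the peak shape, gel, melting temperature and antibody curves all agree that the batches are equivalent.

Coat at your usual concentration, note the tubing change in the column log, and use the new standards run as your reference. If you also collect fractions on this system, update the delay volume if the tubing after the detector changed.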